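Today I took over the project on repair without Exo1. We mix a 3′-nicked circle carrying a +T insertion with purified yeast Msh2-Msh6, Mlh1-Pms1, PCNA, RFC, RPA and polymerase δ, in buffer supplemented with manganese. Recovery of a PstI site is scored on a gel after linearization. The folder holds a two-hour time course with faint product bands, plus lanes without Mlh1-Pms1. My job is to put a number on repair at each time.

Faint bands and an active endonuclease make me cautious. Even before repair, PstI can cut the strand that lacks the extra T. An Mlh1-Pms1 incision in the other strand, within roughly five nucleotides, completes the break. Those incisions accumulate, so a rising curve proves nothing about synthesis, and lanes without Mlh1-Pms1 would look clean either way.

I need a parallel time course with only polymerase δ left out. Msh2-Msh6 and everything else that supports nicking must stay, including the manganese. For each lane I'll take 100 × fragments / (fragments + full-length linear DNA), then subtract the polymerase-free value at the matching time. I'll plot both raw curves beside the difference, which is only an estimate of synthesis-dependent repair. One run with endonuclease-dead Mlh1-Pms1 will check where the background comes from.

Mispair dependence is a separate question. Dropping Msh2-Msh6 can free polymerase δ to displace more DNA, so subtracting that lane could remove too much. I'll substitute Msh2-Msh6(F337A), which restrains displacement despite defective mispair binding, and see whether repair disappears.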